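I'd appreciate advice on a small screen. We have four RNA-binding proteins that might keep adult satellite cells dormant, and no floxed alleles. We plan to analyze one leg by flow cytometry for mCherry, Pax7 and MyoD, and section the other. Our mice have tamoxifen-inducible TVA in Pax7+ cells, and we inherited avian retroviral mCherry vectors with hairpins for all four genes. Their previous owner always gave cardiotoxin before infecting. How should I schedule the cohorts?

Drop the cardiotoxin, which would itself end dormancy. Although RCAS prefers dividing cells, repeated intravenous dosing can label enough satellite cells in intact muscle. Beginning three days after tamoxifen, give each cohort its concentrated stock by tail vein daily for three days. Harvest three weeks later.

Labeled scrambled controls should exceed 95% Pax7+ and stay below 5% MyoD+. Look for increased MyoD, then confirm it and increased fiber labeling in the immediately fixed leg, since digestion activates cells. Labs report uneven success, so first check that a pilot yields enough red events.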